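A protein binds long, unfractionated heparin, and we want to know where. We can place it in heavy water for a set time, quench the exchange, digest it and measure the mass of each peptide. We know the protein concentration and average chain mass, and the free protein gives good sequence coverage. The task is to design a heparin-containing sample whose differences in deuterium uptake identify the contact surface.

A peptide takes up less deuterium whenever its amides become more shielded or more stably hydrogen bonded. This locates a site only if the change stays local and the peptide remains measurable.

For a ligand that binds one protein, saturation maximizes the contrast. A long heparin chain, however, holds several proteins through fairly promiscuous electrostatic contacts and may encourage aggregation. Even at equimolar amounts, protection can spread everywhere while peptides disappear. Occupancy calculations predict neither effect. It follows that we should give up some occupancy and titrate from protein excess.

1. Prepare five proteins per chain, alongside two per chain and a heparin-free control. Chain concentration is protein concentration divided by the ratio, and µM × kDa gives µg/mL. Therefore, heparin (mg/mL) = protein (µM) × chain mass (kDa) / (1000 × ratio). For 60 µM protein and 12 kDa chains, 5:1 requires 0.144 mg/mL.
2. Since salt weakens electrostatic attraction, establish binding in the labeling buffer, for instance by a size-exclusion shift.
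3. Since protein exchanges freely whenever it is unbound, differences may fade quickly. Include a label of 30 seconds or less.
4. Since blanket protection is invisible without deuterium, label every pilot ratio. Compare uptake, coverage and isotope envelopes against the control. Examine bimodal envelopes before averaging, as they may represent aggregated, tightly bound or coexisting free and bound populations.
5. Select the least heparin that yields reproducible local protection and good coverage. Go lower if protection is global or peptides drop out, and gradually higher if nothing moves.
6. Favor regions that appear first and strengthen with dose. Those appearing only at higher doses may be indirect, while unchanged regions may still be contacts.
7. Consult the surface electrostatics. Positive patches support contact, whereas neutral or disordered segments may reflect folding or protein association. Confirm key sites by mutagenesis.

This reasoning does not fix the ratio at 5:1. That starting value rests on thin, low-salt evidence, and laboratories differ, so test it in your pilot. Physiological salt or weak binding may demand more heparin, and short fragments binding one protein may still need ligand excess.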